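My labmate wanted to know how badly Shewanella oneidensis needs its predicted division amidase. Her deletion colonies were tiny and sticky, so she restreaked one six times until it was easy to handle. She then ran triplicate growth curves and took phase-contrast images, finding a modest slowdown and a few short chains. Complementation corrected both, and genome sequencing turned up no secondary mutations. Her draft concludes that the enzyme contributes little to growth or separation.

Review: The conclusion is premature, because the colonies improved before she measured them. A few restreaks can erase much of an amidase defect without detectable suppressors, and neither sequencing nor complementation shows that the original severity survived.

She should isolate independent mutants afresh, freeze them, and immediately score plate growth and chain lengths, clumps included. After passaging them and the parent to match her original strain, she should compare early and late stocks together. How widely such adaptation occurs is unknown, but if hers improve, she should publish both states and judge severity from the earliest.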